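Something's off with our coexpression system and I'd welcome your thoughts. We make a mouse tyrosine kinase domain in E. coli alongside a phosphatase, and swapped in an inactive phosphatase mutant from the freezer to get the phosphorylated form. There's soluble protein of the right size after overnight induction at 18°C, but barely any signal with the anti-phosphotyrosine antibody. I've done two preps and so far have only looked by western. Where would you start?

I'd first sequence the phosphatase plasmid. The stock could be wild type, and even a genuine Asp-to-Ala trapping mutant can retain enough activity to strip your kinase overnight. The catalytic Cys-to-Ser mutant is safer. A mutant that looks dead on pNPP or peptides may still act on a protein, so if in doubt, incubate it overnight with phosphorylated kinase and blot beside a no-phosphatase control.

Meanwhile, incubate some purified kinase with 1 mM ATP, 10 mM MgCl2 and 1 mM activated orthovanadate for an hour at room temperature. Blot it beside untreated kinase and a known phosphotyrosine-positive sample, blocking with BSA rather than milk.

If the positive control is blank, fix the western. If ATP brings up the signal, the kinase works, and you can simply scale up that reaction. If only the control lights up, check intact mass for phosphorylation the antibody misses, and sequence the kinase. Some domains autophosphorylate poorly and need a longer construct or an upstream kinase.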